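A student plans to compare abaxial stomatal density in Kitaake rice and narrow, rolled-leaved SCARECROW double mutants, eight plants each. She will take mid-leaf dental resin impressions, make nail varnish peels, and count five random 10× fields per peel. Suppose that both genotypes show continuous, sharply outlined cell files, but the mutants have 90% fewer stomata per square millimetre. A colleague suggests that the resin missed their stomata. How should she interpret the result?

Your colleague's idea can be checked by following a stoma from the leaf to the count. It first has to touch the resin. A rolled leaf could keep resin out of its grooves, and rice stomata lie among papillae in files flanking the veins. But bridging or trapped air would leave blank or blurred strips, taking out the neighbouring cells as well. The same holds for the next transfer, where varnish might bubble, tear or stay in the mould. Continuous, sharply outlined files show that the surface survived both steps. To explain the result, the replicas would have to erase nine in ten stomatal complexes while preserving the cells around them, which is very unlikely. Closed stomata would still leave their guard and subsidiary cell outlines.

Next, the stoma has to fall within a counted field and be recognised. Narrow leaves may put more vein or margin in each field, and rolling may push part of it out of focus. Provided she divides by the area of readable epidermis, these effects should be modest. Random fields across eight plants will not keep missing the stomatal files, and a tenfold difference is far beyond likely changes in vein coverage or cell size. Arrested precursors might go uncounted, but those would be a real failure to make mature stomata.

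She should read this as a real reduction of about 90% in abaxial stomatal density in the sampled region, consistent with SCARECROW being needed for normal stomatal development. Clearing a few leaf pieces and viewing them directly would be an easy way to answer the colleague and look for arrested cells, but her conclusion does not hang on it. The counts alone do not identify which developmental step fails or what happens on the adaxial surface.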